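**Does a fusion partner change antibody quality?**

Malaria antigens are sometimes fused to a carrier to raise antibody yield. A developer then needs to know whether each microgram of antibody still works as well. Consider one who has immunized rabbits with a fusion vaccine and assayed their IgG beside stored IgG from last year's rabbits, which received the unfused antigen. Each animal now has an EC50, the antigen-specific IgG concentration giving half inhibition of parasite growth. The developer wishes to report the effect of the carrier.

These data support only an exploratory comparison, because the carrier and the cohort changed together. A shared assay equalizes measurement conditions, and expressing results per microgram accounts for antibody quantity. Neither equalizes the quality of antibody that separate batches of rabbits make, which can differ two- to threefold with no change of vaccine. This is documented only thinly, and neither its cause nor its likely direction is known.

To isolate the carrier's effect, run another immunization. Allocate one batch of rabbits at random to fusion vaccine, unfused antigen on last year's regimen, and negative control. House and dose them concurrently, with the same delay before bleeding. Quantify specific IgG against one tag-free, unfused antigen, spread the groups evenly over plates, and fit each animal's inhibition curve. Report the ratio of geometric mean EC50s, with its confidence interval, from these groups only.

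Last year's samples serve as diagnostics and are never pooled with the new comparator. If they no longer give their original EC50s, suspect measurement drift or storage damage. If they do, yet differ from the new unfused group, suspect the cohort or the vaccine lot.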